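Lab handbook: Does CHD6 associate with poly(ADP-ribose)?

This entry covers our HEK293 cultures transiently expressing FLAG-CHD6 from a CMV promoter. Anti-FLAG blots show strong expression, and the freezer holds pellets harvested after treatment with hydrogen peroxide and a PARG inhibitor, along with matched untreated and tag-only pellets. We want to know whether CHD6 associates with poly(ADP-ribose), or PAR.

Any PAR in these pellets was made by the transfected cells, and excess CHD6 strongly suppresses its production, even with PARG inhibited. A FLAG immunoprecipitation could therefore be falsely negative.

1. Compare total PAR in FLAG-CHD6 and tag-only lysates first, to see whether peroxide still induces it.
2. If induction collapses, incubate untreated extract with biotin-PAR on streptavidin beads, which supplies the missing polymer.
3. Wash, elute and blot for FLAG to detect association, which may be indirect.
4. Include biotin-only beads and tag-only extract to reveal sticking, and a known binder to validate capture.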